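Dear colleague,

Spot tests are supposed to reveal which bacteria a phage can reproduce in. Yet a plaque, the clear hole that we count, appears only if successive infections spread through agar. Some phages multiply without managing that, and their hosts go unrecognized until someone measures phage numbers in broth.

Counting Newcastle disease vaccine vectors by damage to cultured cells has a similar weakness. Certain cell lines become infected but look almost normal, and so give low counts. Both methods wait for a later consequence that the real event need not produce.

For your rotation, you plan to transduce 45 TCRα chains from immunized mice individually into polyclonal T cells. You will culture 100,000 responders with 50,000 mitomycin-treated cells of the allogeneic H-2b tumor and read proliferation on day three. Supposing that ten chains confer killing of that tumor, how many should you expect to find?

Your later consequence is T cell multiplication, which is to killing what a plaque is to phage reproduction. Expect an undercount. The analogy cannot supply its size, but in this system you might find only about five. That estimate rests on thin evidence, and the probable explanation, poor costimulation by tumor cells, is unproven.

To recover more, run H-2b splenocytes as stimulators in parallel, with responder-strain splenocytes as controls. Give them 25 µg/mL mitomycin C for 45 minutes at 37°C, wash three times, and use 300,000 per well. Carry forward anything positive with either stimulator, since demanding both loses still more. Finally, measure killing of untreated fluorescent tumor at 2:1 over 24 hours, and count only chains that beat control T cells while leaving a syngeneic tumor unharmed.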